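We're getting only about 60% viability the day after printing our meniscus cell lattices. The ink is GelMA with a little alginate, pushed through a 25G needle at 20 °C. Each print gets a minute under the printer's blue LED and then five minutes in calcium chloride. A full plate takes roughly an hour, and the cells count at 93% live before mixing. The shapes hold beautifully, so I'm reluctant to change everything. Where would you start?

I'd start with the hour in the cartridge. GelMA keeps stiffening at 20 °C, so later prints expose cells to more shear after longer without medium.

On your next run, compare next-day viability in the first and last prints with ink gently cast at those same times and crosslinked identically. Add an early cast with half the light and another without calcium.

1. If late samples are worse, load fresh cartridges every 15 to 20 minutes, mixing in cells just beforehand and cooling each for the same time. Get finished prints into medium promptly, because thin strands dry within minutes.
2. If prints are worse than casts, suspect shear. Switch to a tapered 25G nozzle, which needs much less pressure, then try 22G or printing at 22 to 23 °C.
3. If less light helps, use the shortest cure that holds overnight at 37 °C.
4. If omitting calcium helps, use 50 mM in isotonic, HEPES-buffered saline for two minutes, then rinse with medium.

Should everything be equally poor, check the ink's pH and osmolality, and mix more gently.

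If you only have time for one attempt, use the tapered nozzle and shorter batches. Neither changes your formulation, so the shapes should hold, and 80% or better is a reasonable target.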